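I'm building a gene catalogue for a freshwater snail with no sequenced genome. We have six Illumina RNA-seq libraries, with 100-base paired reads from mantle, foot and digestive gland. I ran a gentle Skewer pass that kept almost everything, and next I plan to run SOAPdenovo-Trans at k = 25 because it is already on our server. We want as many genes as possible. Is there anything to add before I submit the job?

Change the read preparation first. Keeping nearly every read sounds best for gene recovery, but with SOAPdenovo-Trans at k = 25 it can cost about half the conserved genes that stricter trimming would recover. Leftover errors or adapters probably disrupt its graph, although that cause is unproven.

1. Decide on the assembler. Trinity or Trans-ABySS is the safer default, and with either one your gentle trimming will usually give slightly better completeness.

2. Run Rcorrector on the raw reads. This generally helps, especially with SOAPdenovo-Trans, but you still have to trim. Save the originals for any variant analysis.

3. If you keep SOAPdenovo-Trans, pass the corrected reads through Trimmomatic, clipping adapters and then applying `SLIDINGWINDOW:4:15 MINLEN:30`. This cuts where mean quality across four bases falls below 15 and drops reads shorter than 30 bases. You may lose nearly a quarter of the reads, which is no reason to relax the settings.

4. On those reads, also try k = 21 and multiple k-mers alongside a Trinity run. Either setting can bring SOAPdenovo-Trans level with Trinity or ahead in completeness, though multiple k-mers may reduce contiguity and accuracy.

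5. Use all six libraries. Try both pooling their reads and assembling them separately before merging and clustering. Compare complete and duplicated genes in BUSCO, since merging can add both genes and redundancy.

6. Assemble the same libraries with gentle and strict trimming in your chosen program. Compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back. If all three are low, especially with raised GC content, look for adapters and trim harder before buying more sequencing.

The evidence for this trimming advice is narrow and comes from plants, and Q15 is not a proven optimum, so let that last comparison decide for your snail.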